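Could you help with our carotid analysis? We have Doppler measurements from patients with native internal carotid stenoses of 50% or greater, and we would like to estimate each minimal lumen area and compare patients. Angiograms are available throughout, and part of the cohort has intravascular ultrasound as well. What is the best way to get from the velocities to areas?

The natural first move is to draw one calibration curve between velocity and area. That tends to make long lesions seem narrower than they are, because they show faster jets at equal area. Resistance would predict slowing, and the mechanism remains unproven. The difference matters, though: for a 6 mm² opening, expect roughly 2.4 m/s at 8 mm long and 3.1 m/s at 20 mm.

I suggest this plan.

1. Set aside patients with near-occlusion, heavy calcification or contralateral stenosis of at least 50%. The approach is not established for them, or for stents or other arteries.

2. Above all, record length, L, in millimetres. Select the diastolic angiographic image in which the lesion is longest and span all of it, including portions under 50% stenosis. Avoid intravascular lengths, which are distorted by probe movement with the heartbeat.

3. Enter the maximum peak-systolic and end-diastolic velocities, in m/s, into A = 0.31 × L/(PSV − 2.02) and A = 0.12 × L/(EDV − 0.63). Both give mm². Review the inputs whenever the answers are far apart.

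4. Use the equations only where PSV exceeds 2.02 and EDV exceeds 0.63 respectively. This will cost you at least a quarter of your lesions, and borderline values will be unstable. Exclude any area bigger than the healthy distal lumen. Label lesions shorter than about 7 mm, where length does not appear to matter.

5. Check the model yourself, since not every laboratory finds this pattern. Regress velocity on L/A using your intravascular areas, and examine the cutoff again. Do not derive reference areas by assuming a circle from angiographic diameter, which can nearly halve them. Keep some patients back to confirm that accuracy improves over velocity alone and that errors stop tracking length.

Most velocity variation will probably remain unexplained, so present individual areas as approximate and base treatment on the full clinical assessment.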